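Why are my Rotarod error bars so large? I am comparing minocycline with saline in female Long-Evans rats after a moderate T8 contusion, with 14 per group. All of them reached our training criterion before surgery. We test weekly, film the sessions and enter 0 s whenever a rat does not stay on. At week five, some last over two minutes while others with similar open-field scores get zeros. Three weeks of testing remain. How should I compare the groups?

A zero on the Rotarod can mean either that the rat could not stay on or that it did not try. After thoracic contusion, as many as a third to a half may not try, despite good training. Counting those as failures inflates the scatter, and 40% refusal unrelated to ability would erase 40% of a real difference. Your zeros from rats with weight-supported stepping are particularly suspect.

Write your rules now, before comparing groups. An attempt means grasping with the forepaws and working to stay on, which a T8 lesion should permit. Have two blinded raters apply that to your films and check their agreement, as the criterion has not been validated.

Give attempt status its own column. Attempts keep their latency, including 0 s, because deleting every zero would hide your most impaired rats. Non-attempts get a blank. In the remaining sessions, check non-attempting rats for pain and cage-lid grip, rest them and allow two retries.

Compare session means of attempted trials, report weekly refusals per group, and show the original scoring too, since refusal may reflect impairment. Disclose the midstream change. Recoding may still reveal no drug effect.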